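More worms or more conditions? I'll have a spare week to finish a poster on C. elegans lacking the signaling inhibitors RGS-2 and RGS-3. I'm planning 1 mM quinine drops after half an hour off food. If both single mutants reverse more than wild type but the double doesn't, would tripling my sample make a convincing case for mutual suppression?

**Best answer:** Extra worms would only measure a delay more precisely. That double mutant becomes as hypersensitive as the singles at around 45 minutes. It also lags with 10 mM quinine: the singles respond poorly at 10 minutes and normally by 30, while the double takes about an hour.

Spend your week testing 1 and 10 mM at 10, 30, 45 and 60 minutes off food, always alongside wild type and buffer controls. Use at least 40 previously untested animals per condition over three days, and put those curves on the poster.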